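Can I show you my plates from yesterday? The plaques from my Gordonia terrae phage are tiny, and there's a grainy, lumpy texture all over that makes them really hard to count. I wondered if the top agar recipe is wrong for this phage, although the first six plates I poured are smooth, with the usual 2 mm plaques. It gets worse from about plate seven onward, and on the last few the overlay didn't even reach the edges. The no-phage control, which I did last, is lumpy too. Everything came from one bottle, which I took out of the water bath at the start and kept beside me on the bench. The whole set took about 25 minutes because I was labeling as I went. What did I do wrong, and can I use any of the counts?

Your top agar almost certainly cooled and began setting on the bench. Agar gels at roughly 35 to 40 °C, so the later pours contained lumps and set before they could spread, making plaques small and hard to see. The six good plates show the recipe suits your phage, and the lumpy control shows the phage didn't cause the texture, so I don't need a photo to be fairly confident.

You can use counts from the first six plates if they have roughly 30 to 300 well-separated plaques. Leave out plate seven onward, since hidden plaques and incomplete overlays will make those read low. If your countable dilutions fell among the later plates, repeat them, and include a new no-phage control because a lumpy lawn is hard to judge.

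Next time, label everything first and let the plates reach room temperature. Melt the top agar completely, until no specks remain, because returning partly set agar to the water bath won't remelt it. Hold it at about 55 °C with the water above the agar level, and take out only enough for one plate at a time. Mix it with the cells and phage, pour immediately, tilt to cover, and leave it for 15 to 20 minutes before inverting. If the bath is far from your bench, keep single-plate aliquots in a heat block beside you.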